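A hasty reader of a western blot takes a doubled phosphorylated-to-total GSK3β ratio to mean more phosphorylated protein. But the inhibitor CHIR99021 can lower total GSK3β, for unknown reasons, and halving the total alone would double the ratio.

Similarly, plant scientists set a peroxide sensor's minimum with the reductant DTT. In leaves with altered redox balance, DTT can oxidise the sensor instead, probably by provoking peroxide production, so oxidation is understated. Both methods trust a reference that moves.

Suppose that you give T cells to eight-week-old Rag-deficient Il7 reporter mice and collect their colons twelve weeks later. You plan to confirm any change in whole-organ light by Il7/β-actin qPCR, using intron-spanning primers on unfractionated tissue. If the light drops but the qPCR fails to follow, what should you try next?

Again, the reference is within reach of the experiment.

| Case | Reference | Its change | Possible misreading |
|---|---|---|---|
| Blot | Total GSK3β | Falls | More phosphorylation |
| Leaf | DTT minimum | Rises | Less oxidation |
| Colon | β-actin | Falls with epithelial mass | No loss of output |

The match has a limit: another housekeeping gene won't help, because it disappears with the same cells.

Restoring T cells can shrink overgrown epithelium, dimming the organ, while normalization largely cancels that loss. Il7/β-actin can even rise, apparently because T cells consume IL-7 and relieve repression through its receptor. Reports conflict, so check both parts:

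- Count producers per crypt. The fold change in light divided by that in producer number should follow the qPCR.
- Include Rag-deficient hosts lacking the IL-7 receptor. They should lack overgrowth, start with higher Il7 mRNA and show no change after transfer.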